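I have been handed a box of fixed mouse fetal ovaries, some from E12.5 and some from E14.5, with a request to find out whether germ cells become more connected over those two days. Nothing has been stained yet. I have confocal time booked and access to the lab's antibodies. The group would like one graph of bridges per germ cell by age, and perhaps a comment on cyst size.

Most people would stain for TEX14 and count rings, since it is the standard bridge marker. But bridges form first and collect TEX14 afterward. I should expect it on only about half of them at E12.5 and on about 90% at E14.5, so my graph could almost double even if connectivity stayed flat. Insisting on a second marker alongside TEX14 would lose the same young bridges. I need to count with RacGAP, which is already on them.

First, I will co-stain RacGAP, TEX14 and a germ-cell marker, adding a membrane marker if I have a free channel. Bridges are about 1 µm wide, so my z-steps will be no larger than 0.5 µm.

Next, I will turn off the TEX14 display and mark every RacGAP ring, or bar in side view, that joins two germ cells. I must follow each through the stack, because ordinary midbodies and remnants stain too. That gives me B, and the germ cells in the same volume give me N.

Once that list is fixed, I will turn TEX14 on and call each bridge absent, partial or complete. The partial and complete ones together make T. If many TEX14 bridges lack RacGAP, I will troubleshoot the staining before going further.

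For each ovary, B/N goes on the requested graph, and 2B/N gives connections per cell because each bridge serves two cells. T/B gets its own graph as maturation. Since T/N = (B/N) × (T/B), I can show how much of any TEX14 rise comes from each.

The evidence behind my expected fractions is slim, so my own T/B values take precedence. I also cannot claim that every RacGAP-only ring is open or lasting. Cyst size will have to wait for sparse lineage labeling, because cysts fragment as well as grow.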